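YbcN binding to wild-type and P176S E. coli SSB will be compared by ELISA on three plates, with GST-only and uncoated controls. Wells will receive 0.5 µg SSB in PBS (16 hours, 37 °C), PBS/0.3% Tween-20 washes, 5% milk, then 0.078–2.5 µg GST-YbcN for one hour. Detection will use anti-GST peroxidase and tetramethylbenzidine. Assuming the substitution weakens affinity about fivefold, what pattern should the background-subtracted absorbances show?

After background subtraction, absorbance should roughly follow the fraction of coated SSB occupied by GST-YbcN. A fivefold weaker interaction needs about five times as much probe to reach the same occupancy. The series spans 32-fold, so that shift, a little over two doubling dilutions, fits within it.

A lower mutant signal could in principle come from poorer coating. For that to happen, one substitution would have to change the adsorption of the whole protein substantially. P176S alters a single uncharged residue at the tip of the flexible C-terminal tail, leaving the folded core and net charge unchanged. Both proteins get the same long incubation at 0.5 µg per well, around or above what a well typically binds. They should coat very similarly, and a small difference could not imitate a fivefold shift.

The size of the gap at each dose depends on how close wild type is to saturation. Well below saturation, the mutant should give roughly one fifth of its signal. Where wild type is half saturated, the mutant should give about one third, and the gap narrows further as wild type levels off. Washing may widen these differences if the weaker complex dissociates faster.

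Both curves should therefore rise with GST-YbcN, with P176S lower throughout and shifted roughly fivefold to the right on a logarithmic dose axis. The mutant at 2.5 µg should read about the same as wild type at 0.5 µg, while GST alone stays near baseline.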